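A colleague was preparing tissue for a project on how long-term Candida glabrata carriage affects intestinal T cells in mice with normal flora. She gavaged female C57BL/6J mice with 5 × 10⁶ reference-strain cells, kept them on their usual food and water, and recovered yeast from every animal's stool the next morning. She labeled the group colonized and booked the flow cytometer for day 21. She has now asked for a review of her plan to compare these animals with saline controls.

The comparison needs evidence that the yeast stayed. Next-morning colonies may be passing inoculum, and a dose this small can be largely gone in two weeks. Unchanged T cells could therefore just mean that carriage ended early.

She should keep the plain water, since antibiotics would disturb the flora, and pilot a single gavage of 10⁸ cells across several cages. That can give three weeks of carriage at approximately 10³ CFU/g of cecum. It is no guarantee: the support comes from one facility, and mice elsewhere can clear even this dose within days, for no established reason.

She should sample each mouse's stool about twice weekly and its cecum on day 21, spreading weighed, undiluted homogenates on chromogenic Candida agar. With 50 mg per mL and 0.1 mL plated, five colonies represent 10³ CFU/g, so extra plates are worthwhile. Her report should give the detection limit, proportion positive and log burdens.

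The immune study can follow if most animals plateau and remain positive while separately housed controls stay negative. Otherwise, she should verify viability and sensitivity, and be ready to accept real clearance.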